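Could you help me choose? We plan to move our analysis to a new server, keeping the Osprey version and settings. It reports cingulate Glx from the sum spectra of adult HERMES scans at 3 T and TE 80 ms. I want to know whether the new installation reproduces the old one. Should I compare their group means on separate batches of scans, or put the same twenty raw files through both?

Use of a weak signal from a crowded spectrum would normally make me hesitate. Such estimates can vary with spectral quality, perhaps because neighbouring peaks are hard to separate. Despite avoiding subtraction, sum-spectrum Glx can scatter more than GABA difference-spectrum Glx and follow linewidth. Neither reliably ranks adults as short-TE PRESS does, even rescaled. Labs' findings are mixed, so anyone comparing people should check their own data.

You, however, are comparing computers. A given file brings the same noise and linewidth to both, so those errors cannot explain a disagreement. Take your second option and keep the sum spectrum. Fit all twenty files on each machine, subtract the paired values, and confirm that they match within numerical tolerance.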